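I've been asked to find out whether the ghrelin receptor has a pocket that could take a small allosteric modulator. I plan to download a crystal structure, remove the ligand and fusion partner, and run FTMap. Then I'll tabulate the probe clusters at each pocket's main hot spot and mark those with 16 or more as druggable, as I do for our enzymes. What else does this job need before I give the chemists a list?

This is a GPCR, and my 16 comes from soluble proteins. A sizeable minority of real GPCR allosteric pockets miss it, some holding only about ten clusters, so my table could rule out a good site.

I'll compare pockets within the structure instead, since known interior sites usually place in the top three. I need both FTMap and FTSite runs on the seven-helix domain. A pocket stays if it contains FTMap hot spot 0, 1 or 2, or matches one of FTSite's first three sites. For every pocket, I'll also add up hot spots whose centers are under 5 Å apart, rerank, and include newcomers to the top three. That addition helps with some known sites, though its value for discovery is untested.

The ghrelin site and any lipid sites come off the list, even if they lead it. Anything else reaching 16 stays on. Nobody has shown how ranking compares with the cutoff on false leads, so I'll send the chemists candidates to assay, including well-ranked interior pockets with low counts.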